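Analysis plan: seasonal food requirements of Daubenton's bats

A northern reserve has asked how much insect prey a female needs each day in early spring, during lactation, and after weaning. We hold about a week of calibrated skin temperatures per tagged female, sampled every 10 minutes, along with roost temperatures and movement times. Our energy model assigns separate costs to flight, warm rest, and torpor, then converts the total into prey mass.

These records come from a tag on the skin of an animal that saves energy by cooling. In cold weather she may remain torpid for days, and her tag may still read low when she leaves. Her modal and pre-emergence temperatures can therefore both be cold. A cutoff based on either would charge torpid hours at the much higher cost of warm rest, inflating prey requirements, especially in spring and after weaning.

We will instead combine all valid readings for each female and subtract 3°C from their 80th percentile to obtain her cutoff.

Before any energy calculation, we will inspect both values against every trace and compare cutoffs among seasons. Unless more than about a fifth of a record is warm, the percentile will itself be too cold. We will flag females with cutoffs in the twenties or prolonged cold spells assigned to warm rest. They will stay in the dataset, with torpor durations reported as lower bounds and prey requirements as probable overestimates.

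Bouts will require at least two consecutive readings below the cutoff. Roost days will extend from final return to next emergence, or from midnight to midnight when a female does not leave. Days with over 60 minutes missing will be excluded. Summed bout minutes will enter the model as torpor, and remaining roost minutes as warm rest.

We will recalculate prey mass using the 90th percentile, using margins of 2°C and 4°C, and omitting flagged females. Daily minimum skin temperatures will provide a check on seasonal torpor patterns that needs no cutoff. These safeguards are untested, and raising the percentile cannot repair a record without warmth.

The reserve will receive ranges, because the rule lacks physiological validation and skin can depart from core temperature by as much as 6°C. A firmer classification would require simultaneous metabolic or core measurements.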